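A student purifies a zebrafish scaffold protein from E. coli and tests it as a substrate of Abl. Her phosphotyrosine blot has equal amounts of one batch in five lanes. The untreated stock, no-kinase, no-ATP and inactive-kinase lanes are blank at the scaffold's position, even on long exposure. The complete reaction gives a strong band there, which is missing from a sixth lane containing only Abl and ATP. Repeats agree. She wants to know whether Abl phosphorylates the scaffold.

**1. When could such a band mislead her?**

It could mislead if E. coli's own kinases had already phosphorylated the substrate, because antibodies detect old and new phosphate alike.

**2. Does that apply here?**

No. Untreated stock from the same batch is blank, so existing phosphate does not explain this signal. Ordinary controls suffice, and phosphatase pretreatment is unnecessary.

**3. How should she read the blot?**

She should compare the lanes directly. The band is reproducible and requires substrate, ATP and active Abl, so Abl phosphorylates the scaffold in vitro.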